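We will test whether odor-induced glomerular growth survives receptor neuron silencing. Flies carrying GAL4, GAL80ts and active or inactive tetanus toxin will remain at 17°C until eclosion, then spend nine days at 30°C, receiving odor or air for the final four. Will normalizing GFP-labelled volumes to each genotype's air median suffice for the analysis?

Developmental miswiring is the obvious objection, but cool rearing keeps the toxin repressed until adulthood. More troubling is the sustained, maximal treatment of cells that must remain healthy enough to respond. Accumulated harm can abolish a response as effectively as a specific block. Mouse hypothalamic neurons chronically freed from inhibition can die, probably from overexcitation, making a lesion resemble altered signalling.

Here injured axons might fail to expand, implying that growth needs transmission. Normalization would also conceal a shrunken baseline.

No calculation removes the axon damage that tetanus toxin causes, particularly in young, strongly induced adults. Age flies about eight days at 17°C, when glomeruli can still grow, then give odor or air during four days at 27.5°C. Confirm silencing, and assess beading, fragmentation and loss blind before normalizing as proposed.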